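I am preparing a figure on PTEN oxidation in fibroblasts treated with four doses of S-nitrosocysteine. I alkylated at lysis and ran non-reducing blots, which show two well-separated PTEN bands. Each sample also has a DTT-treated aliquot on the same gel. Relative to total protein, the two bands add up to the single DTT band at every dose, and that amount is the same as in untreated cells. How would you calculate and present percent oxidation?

Use the ordinary within-lane ratio. That calculation goes wrong when an oxidant creates a form of PTEN that the antibody detects poorly, as S-nitrosocysteine sometimes does. The sign is a combined signal that declines with dose and comes back on reduction. Your two bands already account for the whole DTT signal at every dose, so your antibody is seeing the oxidized protein adequately.

1. Choose an exposure in which both bands are within the detector's linear range. Saturation of the stronger band would distort the fraction.
2. Draw equally sized boxes around the slower, reduced band and the faster, oxidized band. Use the DTT lane to confirm the reduced position, and subtract local background in the same way throughout.
3. For every lane without DTT, calculate **percent oxidized = 100 × oxidized/(oxidized + reduced)**. No further loading correction is needed, since both measurements come from the same lane.
4. Apply the calculation to untreated cells too, and show their value as the zero-dose point. Readers can then see basal oxidation as well as the increase caused by treatment.
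5. Work out the percentages separately for each independent experiment. If you blotted a lysate more than once, average those measurements and count them as one replicate.
6. Plot the individual values against dose, with their mean and standard deviation. Put a representative blot beside the graph, including the DTT lanes and the total-protein image.

Label the axis "Oxidized PTEN (%)", since the faster band is the familiar disulfide form and does not measure S-nitrosation. In the legend, identify the antibody and state that the summed bands matched the DTT-treated signal across doses. Repeat that comparison if you later switch antibody or oxidant. For this figure, you can go straight to densitometry on the blots you have.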